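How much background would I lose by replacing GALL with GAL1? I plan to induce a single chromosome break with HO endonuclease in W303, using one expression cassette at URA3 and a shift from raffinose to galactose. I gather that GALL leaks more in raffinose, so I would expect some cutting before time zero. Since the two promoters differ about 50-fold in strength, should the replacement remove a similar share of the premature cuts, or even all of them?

Expect less leak, but that factor does not tell you how much less. It describes GAL1's greater output after induction. GAL1 is also tighter in raffinose, yet even very low stable-reporter fluorescence there cannot rule out rare cuts. Count cells already cut or altered by repair after raffinose growth and in an uninduced culture at your last time point. If too many are affected, try less time in raffinose, then a second control on the nuclease. Make the swap to single-copy, full-length GAL1, and keep your stocks on glucose.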